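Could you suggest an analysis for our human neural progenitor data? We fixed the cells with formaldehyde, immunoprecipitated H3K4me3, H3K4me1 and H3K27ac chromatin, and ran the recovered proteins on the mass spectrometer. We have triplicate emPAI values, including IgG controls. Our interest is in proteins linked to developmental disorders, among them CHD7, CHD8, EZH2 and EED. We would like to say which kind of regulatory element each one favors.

Before looking at scores, mark EZH2, EED and all other PRC2 or PRC1 members as unreliable for this assignment. Your experiment reads the marks on every fragment they cover. Because they extend far around quiet promoters, much of that territory can be equally poor in H3K4me3 and H3K4me1. Expect almost level scores, with PRC2 edging toward an enhancer label even when its peaks sit at promoters. Consistent triplicates cannot exclude this.

Next, take mean emPAI and require at least fivefold enrichment over IgG. Tentatively assign promoters where H3K4me3 wins and enhancers where H3K4me1 wins, showing the ratio and leaving other close contests ambiguous.

For proteins with emPAI of roughly 0.1 or more, divide the H3K27ac score by the larger methylation score. A low result together with level scores fits repressed promoters, although it does not prove that location.

This behavior is known from one mouse stem cell line under different fixation, so verify it in progenitors. Correlate binned ChIP-seq signal for your proteins with each mark, and examine entire bound regions plus several kilobases on either side.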